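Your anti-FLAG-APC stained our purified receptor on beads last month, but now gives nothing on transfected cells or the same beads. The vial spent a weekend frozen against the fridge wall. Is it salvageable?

Probably not, and I would order a replacement now. APC is a large protein fluorophore that tolerates freezing poorly, and the conjugate can aggregate and lose fluorescence. Failure on the beads as well as the cells points to the reagent, although a complete loss after one freeze is severe enough to justify a quick check.

Spin the vial at about 12,000 g for 5 to 10 minutes at 4 °C. A blue pellet under a colourless supernatant means the conjugate has precipitated. Then stain compensation beads that capture the antibody's host species, with another APC antibody in a separate tube. If only the other antibody is bright, your vial is dead. If both are dark, check the red laser, detector settings and bead compatibility.

If both are bright, the dye survived, so the problem is either FLAG binding or the samples. Receptor beads stored for a month may have lost their protein, and the transfection could have failed independently. Test freshly coated beads or a known FLAG-positive line alongside a different anti-FLAG. If the clone is M1, also make sure that the stain and washes contain about 2 mM calcium and no EDTA.

Should some activity remain, titrate the supernatant from your usual concentration up to about five times that, with untransfected cells as the control. It may do for a yes-or-no expression check, but I wouldn't use it for quantitative comparisons. In the meantime, unlabelled anti-FLAG at 1 to 5 µg/mL with a fluorescent secondary will keep you going.

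Keep the new vial in a dark box away from the fridge walls, and check any PE or APC conjugates that were stored beside this one.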